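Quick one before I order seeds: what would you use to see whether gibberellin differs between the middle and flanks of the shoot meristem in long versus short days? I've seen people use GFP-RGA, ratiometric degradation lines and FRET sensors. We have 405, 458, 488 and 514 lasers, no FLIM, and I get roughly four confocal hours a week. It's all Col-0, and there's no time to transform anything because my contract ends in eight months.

I'd use the ratiometric degradation line qmRGA, from Teva Vernoux's group, together with its degron-free control, pRPS5a::VENUS-2A-TagBFP. The control's ratio dips at the inflorescence meristem center, so qmRGA alone can overstate GA signaling there. Request homozygous seed of both now and confirm the background. Excite TagBFP at 405 nm and VENUS at 514 nm sequentially. Lower VENUS/TagBFP relative to the control means more GA signaling, which reflects both hormone and perception.

- Choose the FRET sensor nlsGPS2 if you need GA levels specifically or can't get the control. It works by emission ratio with 458 nm excitation, without FLIM, but small differences demand clean images. I'd request it as a backup.
- GFP-RGA is a last resort, since without a reference you can't separate degradation from regional expression.

Bulk seed during a pilot, checking that 100 µM GA3 lowers only the sensor's ratio within several hours. At about twenty minutes per apex, with dissection done beforehand, you can image eight to ten per week. Aim for twelve to fifteen per line and condition, mixing them in each session at the same time after dawn. Calculate each plant's center/flank L1 ratio, then divide the sensor mean by the control mean for each day length and stage, since the dip may vary. This correction assumes equal bias in both lines, so claim higher central signaling only if the result is clearly below one.

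The other trap is that long-day plants flower sooner, confounding day length with stage. I'd grow everything in short days for three to four weeks, shift half to long days, and image both groups three and five days later. Sow weekly, and practice on spare plants, as vegetative apices are fiddly to expose.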